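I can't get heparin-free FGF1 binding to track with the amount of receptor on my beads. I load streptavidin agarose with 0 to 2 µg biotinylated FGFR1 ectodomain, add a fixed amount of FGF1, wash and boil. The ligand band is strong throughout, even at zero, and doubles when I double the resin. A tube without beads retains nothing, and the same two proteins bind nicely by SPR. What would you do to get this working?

Your FGF1 is almost certainly binding the resin itself, which it can do strongly on streptavidin agarose. The band appears without receptor, scales with resin and needs beads, while SPR shows that the proteins work. Boiling releases resin-bound and receptor-bound ligand together, and background this heavy can't be reliably subtracted.

If either ligand will do and your receptor is IIIc, switch to FGF2. It can give much lower background on this resin despite being more basic, so net charge is a poor guide. Start with 5 µg for an hour at 4 °C without heparin, then wash with 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, followed by PBS. Confirm that empty beads retain little, and titrate down before comparing affinities.

If you need FGF1, for example for IIIb, the cause of the sticking is unclear and no fix is certain. I'd work through it in this order:

1. Screen conditions without receptor. Compare 150, 300 and 500 mM NaCl with 0.05% Tween-20, with and without blocking in 1% BSA for an hour. Improvement with salt points to charge, while improvement with blocking suggests general adsorption. Recheck the best condition with receptor, because salt can weaken real binding too.
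2. Test another support in parallel. Magnetic polymer streptavidin beads are my first choice, and I'd switch straight away if they're cleaner. NeutrAvidin agarose helps only if streptavidin is the sticky component.
3. Cut the resin. About 2 to 5 µL settled beads should easily hold 2 µg receptor. Keep that volume constant across the series and check the supernatant to confirm loading.
4. Match the ligand to the receptor. Your top load is only a few tens of picomoles, enough to capture roughly 0.5 µg FGF1 at most. Start with about 0.5 µg in 100 µL, adjusting towards your SPR Kd, and detect by western.
5. Keep everything cold and wash three times within a couple of minutes, since heparin-free complexes can dissociate quickly. Boiled streptavidin runs close to FGF1, so include a lane without FGF1 if you use a total protein stain.

You want a faint zero-receptor lane and a signal that rises with loading. If background persists, elute selectively by cleaving the receptor off, using a protease site or a cleavable biotin linker, so that adsorbed ligand largely stays behind.

I wouldn't block with heparin or sucrose octasulfate, as both change the interaction you're measuring. If no support behaves, use SPR for the numbers and fluorescence anisotropy or ITC for confirmation in solution.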